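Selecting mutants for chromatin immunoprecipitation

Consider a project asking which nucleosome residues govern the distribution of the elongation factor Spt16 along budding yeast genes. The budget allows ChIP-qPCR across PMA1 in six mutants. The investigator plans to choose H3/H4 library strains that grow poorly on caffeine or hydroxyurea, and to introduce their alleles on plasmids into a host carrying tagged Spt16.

Selection and ChIP would use different versions of each mutant. Moving H3/H4 library alleles onto plasmids in a new host can erase a strong sensitivity or worsen growth, and neither version is established as the accurate one. Nearly normal growth on a plasmid can also accompany a shifted elongation factor.

Integrate the candidates and a wild-type cassette separately into a verified, tagged haploid, then cross out the other H3-H4 locus. Compare several independent, sequence-verified integrants with the control and check segregation. Spend the ChIP budget on these strains, crediting a residue only with changes that follow its allele.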